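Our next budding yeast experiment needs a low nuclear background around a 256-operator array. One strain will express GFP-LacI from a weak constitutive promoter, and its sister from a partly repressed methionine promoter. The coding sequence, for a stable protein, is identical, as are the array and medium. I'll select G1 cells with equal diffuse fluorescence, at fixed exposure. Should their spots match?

Reaching one concentration by two routes does raise a question, because the routes might give bound molecules different lifetimes. When background is lowered with a degron, GFP-LacI spots can be much fainter than those of stable protein, probably because degradation takes molecules off the DNA. That requires one version to be destroyed faster than the other.

Your strains make the same long-lived protein and differ only in its transcription. A LacI molecule binds and leaves in the same way whichever promoter produced it, so equal free concentrations should give equal occupancy.

Expect matching spots, within ordinary cell-to-cell scatter. Go ahead with your selection on diffuse fluorescence, subtract the local background from each spot as usual, and use whichever strain is more convenient.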